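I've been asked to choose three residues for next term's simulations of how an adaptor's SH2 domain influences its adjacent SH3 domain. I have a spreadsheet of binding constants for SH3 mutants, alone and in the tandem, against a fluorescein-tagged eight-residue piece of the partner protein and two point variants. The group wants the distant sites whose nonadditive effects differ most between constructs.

Couplings describe the whole complex, tagged peptide included. My best candidates could therefore vanish with a longer ligand of equal affinity, even if both variants agree, and we'd be simulating a peculiarity of this fragment's complex.

Before choosing, I'll remeasure them and a few uncoupled sites in both constructs, adding native flanks to the peptide. From the Kd values I'll calculate RT ln[(protein mutant × peptide mutant)/(wild type × double mutant)], then take tandem minus isolated. Only sites whose difference stays beyond replicate error with both ligands go on my list.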